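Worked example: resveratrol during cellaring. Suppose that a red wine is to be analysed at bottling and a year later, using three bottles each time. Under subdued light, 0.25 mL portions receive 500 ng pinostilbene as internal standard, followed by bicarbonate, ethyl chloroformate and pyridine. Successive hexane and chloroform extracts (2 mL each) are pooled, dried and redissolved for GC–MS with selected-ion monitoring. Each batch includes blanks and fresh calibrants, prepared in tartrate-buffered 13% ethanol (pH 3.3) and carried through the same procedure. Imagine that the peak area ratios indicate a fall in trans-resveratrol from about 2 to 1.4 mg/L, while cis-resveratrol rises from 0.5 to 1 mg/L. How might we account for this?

Your calibrants match the wine's alcohol and approximate acidity, but lack its polyphenols, which change with age. Could recovery have drifted? Pinostilbene should track most extraction and derivatization losses, and any remainder should push both isomers the same way. You would need trans recovery to fall 30% while cis recovery doubled, which is implausible. Isomerization during preparation is also unlikely under subdued light, and would show in your fresh calibrants.

The more useful caution concerns the balance. The total barely changes, from 2.5 to 2.4 mg/L, but free resveratrol is not a closed pool. Wine often holds milligrams per litre of its glucosides, the piceids, whose hydrolysis could supply 0.5 mg/L of cis while trans is lost to oxidation or other reactions. This matters because trans is the more stable isomer, and conversion to cis generally needs light.

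I would read this as a real shift toward cis, with little net change in free resveratrol. Trans-to-cis isomerization is the simplest account if the bottles saw light. If they stayed dark, cis-piceid hydrolysis alongside trans loss is more plausible. Measuring both piceids at the two time points would help you separate these routes.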